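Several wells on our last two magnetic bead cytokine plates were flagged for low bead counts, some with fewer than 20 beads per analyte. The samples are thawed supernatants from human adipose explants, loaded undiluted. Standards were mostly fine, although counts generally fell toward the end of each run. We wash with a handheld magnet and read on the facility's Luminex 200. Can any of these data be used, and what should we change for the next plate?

Some of the data are usable. Judge each analyte in each well: keep results with at least 35 beads, accept 20 to 34 with a flag if the duplicate agrees, and exclude or rerun those below 20. Apply the same rule to standards, confirm that controls are in range, and check that your conclusions hold without the flagged values.

Since the standards mostly held up, the likeliest cause is lipid and debris in the supernatants, which make beads clump or wash away. The decline through each run suggests settling or a gradually clogging probe as well. For the next plate:

1. Clear the samples. Spin thawed supernatants at 10,000 to 16,000 g for 10 minutes at 4 °C and draw from beneath the fat layer, avoiding the pellet. Repeat if cloudy. Dilute 1:2 if your weakest analytes allow, matching the standard matrix.

2. Resuspend before reading. Shake for 5 minutes at the kit's speed, typically 500 to 800 rpm, immediately before loading. If counts sag, pause and shake again. Vortex the bead stock well and remix while dispensing, too.

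3. Have the probe checked. Ask the facility to clean it, set its height for your plate type and confirm the gate settings for magnetic beads.

4. Protect the beads during washes. Allow 60 to 90 seconds on the magnet, decant once with the plate firmly attached, and blot gently.

To separate these causes, plot the old counts in read order. Low counts confined to samples implicate the matrix, a decline that includes standards suggests settling or clogging, and repeated low positions suggest the magnet. If shaking restores counts on the next run, it was settling.

Before committing a full plate, try a few of the worst samples untreated, spun, and spun plus diluted, with blank wells first and last. If wells still flag, resuspend them in about 100 µl of sheath fluid, shake and reread straight away, which often recovers enough beads.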